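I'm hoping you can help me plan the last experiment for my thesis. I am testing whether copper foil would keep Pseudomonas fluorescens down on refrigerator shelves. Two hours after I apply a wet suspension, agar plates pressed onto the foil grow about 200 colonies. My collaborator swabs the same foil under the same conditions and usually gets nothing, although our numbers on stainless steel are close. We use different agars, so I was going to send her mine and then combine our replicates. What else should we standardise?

Keep those replicates apart, because both results may be correct. A shared agar is sensible but unlikely to reconcile them. Copper leaves damaged cells that seem able to recover on gel, yet fail to survive being swabbed and shaken into liquid. Contact counts can consequently run two to three orders of magnitude higher, with hardly any difference on steel. Your 200 colonies could easily be her blank plate.

Work together for one session. Assign fresh, equally sized pieces of foil and steel to each technique, with identical exposure, agar and incubation. Have her plate the entire eluate, and divide an extra swab's liquid between your two agars to check for a medium effect.

On each surface, subtract the mean log10 swab count from the mean log10 contact count. The foil's gap minus the steel's gap estimates copper's contribution. If her foil plates stay empty, use the detection limit and write "at least".

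Report two labelled steel-to-foil log reductions. Little evidence covers other species or cold surfaces, so rely on your measured gap.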